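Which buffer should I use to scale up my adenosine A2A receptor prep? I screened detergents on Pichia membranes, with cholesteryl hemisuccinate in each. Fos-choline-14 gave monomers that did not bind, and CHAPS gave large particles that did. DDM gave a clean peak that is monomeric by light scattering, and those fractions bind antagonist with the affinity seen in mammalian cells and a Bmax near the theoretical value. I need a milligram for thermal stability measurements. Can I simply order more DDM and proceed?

Yes, scale up in DDM with cholesteryl hemisuccinate.

Your first two results would matter if no single detergent gave active monomers. In that situation, it is worth combining Fos-choline-14, which disperses the receptor, with a little CHAPS, which preserves binding. You would keep the CHAPS at or below the weight of Fos-choline-14 to avoid bringing oligomers back.

However, your DDM fractions are already clean, monomeric and active. You measured size and binding on the same purified material, so you are not relying on a promising crude extract or on binding that belongs to an oligomer peak. A mixture has nothing to repair here, and it would expose the receptor to a detergent that you know can inactivate it.

Keep the pilot's buffer, sterol content and ratio of detergent to membrane protein. Increase the resin in proportion to the extract, run size exclusion without overloading the column, and pool the monomer peak. Repeat saturation binding on the final pool as a routine batch check, then begin your stability measurements.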